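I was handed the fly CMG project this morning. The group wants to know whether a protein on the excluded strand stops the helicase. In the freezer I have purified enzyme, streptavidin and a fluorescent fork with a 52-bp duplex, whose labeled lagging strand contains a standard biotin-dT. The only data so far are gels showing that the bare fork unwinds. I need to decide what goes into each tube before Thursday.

Above all, I must let CMG bind while the fork is still bare. Making a stock of protein-coated DNA would be convenient, but it could cost half my signal, probably through poorer loading, and I would misread that as stalling.

I will give 5 nM fork two hours at 37°C with 50 nM CMG and 0.1 mM ATPγS. Next comes enough blocker to saturate it, judged by a pilot shift. Then I add 2.5 mM ATP plus excess biotin for 10 minutes at 30°C, stop with SDS, EDTA and single-stranded competitor, and run a native gel without heating.

That streptavidin worries me too. It holds on to single strands but escapes from this linkage in a duplex. I will get traptavidin and check that it survives a helicase-free biotin challenge on the actual fork.

I need blocker-first and blocker-free tubes alongside. If only blocker-first suffers, I will blame loading. True bypass should leave my released strand shifted, and a leading-strand version should inhibit strongly, so I will order that too.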